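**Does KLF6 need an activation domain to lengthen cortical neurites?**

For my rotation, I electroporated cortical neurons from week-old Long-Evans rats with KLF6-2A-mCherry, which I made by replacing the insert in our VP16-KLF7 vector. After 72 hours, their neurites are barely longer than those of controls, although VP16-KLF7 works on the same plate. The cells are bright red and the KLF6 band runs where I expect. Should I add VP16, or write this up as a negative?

**Best answer**

Retest with untagged KLF6 before doing either. It needs no VP16, but putting it upstream of 2A-mCherry can remove well over half its effect, however well its relative performs there. Leftover 2A residues, incomplete separation and reduced expression are all possible explanations. Your red cells and western band show expression without establishing full activity.

Restore the stop codon and express wildtype KLF6 from a CMV vector. Co-transfect four parts of this with one part of a separate EGFP plasmid. For controls, substitute EBFP in the same backbone at equal total DNA. Expect upwards of 90% co-expression, but stain for KLF6 and adjust the mix if necessary.

Keep your current age and timing. Trace βIII-tubulin in 200 or more green neurons per condition, and analyze culture means from at least three litters.

Include your existing construct too, because the size of the penalty is not firmly established. Dividing its length gain over control by the untagged gene's gain tells you how much activity it retains. Retire it unless that fraction is close to one.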